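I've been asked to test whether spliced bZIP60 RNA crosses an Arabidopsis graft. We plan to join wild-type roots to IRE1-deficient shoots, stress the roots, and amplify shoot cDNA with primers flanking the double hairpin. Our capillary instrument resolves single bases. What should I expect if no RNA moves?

Overlap between the peaks is the obvious worry, but single-base resolution easily separates products 23 bases apart.

What bothers me more is relying on enzymes to preserve an oddly structured molecule. They can introduce forms of their own. Digesting transfer RNA for analysis, for instance, turns some modified uridines into a heavier product, probably during cleavage.

My shoots still make plenty of unspliced bZIP60. Any shortened product from that would look like imported RNA, and I'd report transport that never occurred.

So I should expect a small spliced-size peak even without movement. PCR makes one from purely unspliced bZIP60, probably because of the hairpins. I'll amplify genomic DNA alongside at matched unspliced input and subtract its signal, then check that ungrafted mutant shoots correct to about zero. If the unspliced peak saturates, I'll use a spliced RNA dilution series and report background-corrected copies per microgram.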